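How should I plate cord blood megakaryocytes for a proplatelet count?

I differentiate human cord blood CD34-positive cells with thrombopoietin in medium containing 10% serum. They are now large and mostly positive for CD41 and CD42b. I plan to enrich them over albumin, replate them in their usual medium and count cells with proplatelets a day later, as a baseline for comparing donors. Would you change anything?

Proplatelet counts depend on cell cycle phase: in mouse cultures, nearly all extension occurs during G1. Mouse megakaryocytes matured in serum and deprived of it right after enrichment form proplatelets more often over 24 hours, seemingly because they stay in G1. Marrow-derived cells do so even without the hirudin they normally need. Your usual medium could therefore be holding the count down.

That benefit is unproven in human cells, and findings across labs are inconsistent, so test it first.

Leave differentiation alone, since premature arrest could restrict polyploidization. Directly after the gradient, wash gently without serum. Put half the cells in warm serum-free base medium (DMEM is used for mouse cells) and half in complete medium, with identical thrombopoietin. Repeat for at least three donors.

Image each hour for 24 hours and score 100 × megakaryocytes bearing beaded, tubulin-rich proplatelets / all megakaryocytes. Compare survival and absolute numbers too, because round cells dying can imitate a gain. Then use one condition for every donor, keeping serum wells if tip shape matters.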